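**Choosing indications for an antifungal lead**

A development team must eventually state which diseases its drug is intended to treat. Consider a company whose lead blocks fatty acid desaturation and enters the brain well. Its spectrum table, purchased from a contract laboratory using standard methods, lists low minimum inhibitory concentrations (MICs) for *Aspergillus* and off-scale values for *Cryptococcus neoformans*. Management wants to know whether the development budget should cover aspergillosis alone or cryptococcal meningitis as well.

The table cannot yet justify excluding meningitis. Standard MICs are obtained in air, which has about 0.04% CO2, while tissues have about 5%. At the higher level, *C. neoformans* can become susceptible to a desaturation inhibitor that otherwise seems inert. Membrane remodeling is a plausible, unproven explanation.

The company should therefore commission parallel assays in the two atmospheres. The order should specify a shared inoculum, lipid-free RPMI buffered to pH 7, gas-permeable covers and 72 hours at 35°C for both. Each endpoint is complete visual inhibition, valid only when pH is maintained and the corresponding drug-free control grows adequately. Dividing the MIC in air by that in CO2 gives the shift, which is credible when consistently fourfold or greater.

The budget follows from the result. Cryptococcal potency in CO2 comparable to that against *Aspergillus* supports funding the next stage, whereas inactivity in both atmospheres supports the narrower program. Experience with this drug class is scant, so the shift must be measured for the actual lead, and a favorable result still needs confirmation in an infection model.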